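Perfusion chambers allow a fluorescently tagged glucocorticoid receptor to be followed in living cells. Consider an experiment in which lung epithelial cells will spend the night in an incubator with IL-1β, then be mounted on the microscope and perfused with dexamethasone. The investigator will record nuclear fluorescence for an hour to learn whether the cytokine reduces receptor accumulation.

Put IL-1β in the perfusion reservoirs for the cytokine-treated cells, at the overnight concentration, including the reservoir used for baseline recording. Flowing cytokine-free medium over the cells is a washout, whether or not the protocol calls it one.

The concern comes from immunostained A549 cells. There, 16 hours of 5 ng/mL IL-1β reduces the nuclear receptor response to an hour of 10 nM dexamethasone by about 30%, provided the cytokine remains. Changing to steroid alone gives no clear reduction. A tagged receptor under flow need not share that dependence or its size, so check before relying on either.

In each session, run a steroid-only chamber, a pretreated chamber perfused with steroid alone, and a pretreated chamber perfused with steroid plus IL-1β. Match flow rates and solution changes. At one hour, calculate 100 × nuclear fluorescence / steroid-only nuclear fluorescence, then estimate the difference between the pretreated arms with a confidence interval across sessions.

Similar inhibition in both shows that the effect survives removal, and none in either calls for verifying cytokine activity and dose. Keep IL-1β in the reservoirs unless this comparison shows that it can be left out.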